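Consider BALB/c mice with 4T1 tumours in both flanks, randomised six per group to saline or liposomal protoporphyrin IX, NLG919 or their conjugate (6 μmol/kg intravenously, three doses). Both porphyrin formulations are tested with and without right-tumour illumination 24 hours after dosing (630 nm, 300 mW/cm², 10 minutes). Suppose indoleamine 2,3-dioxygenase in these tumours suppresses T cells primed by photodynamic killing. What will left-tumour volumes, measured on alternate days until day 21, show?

The left tumour gets no light, so we need something to reach it through the circulation. Photodynamic killing on the right can prime T cells, and we are supposing that indoleamine 2,3-dioxygenase then restrains them. Illuminated porphyrin supplies priming, NLG919 relieves suppression, and only the illuminated conjugate does both.

Could the laser act alone? We deliver 180 J/cm², and 300 mW/cm² may warm the right tumour by several degrees. Without a light-only group, we cannot assign all the local damage to photochemistry. But that heat will not reach the opposite flank appreciably, and little red light crosses that much tissue. Any immune stimulation from warming is shared by both illuminated groups, so it would not explain a gap between their left tumours.

Next we should ask whether enough active inhibitor arrives. The dose equals only about 1.7 mg/kg of NLG919, and the conjugate must either inhibit intact or release it. That makes complete, sustained blockade unlikely. Still, if roughly 2% of a 120 nmol dose reaches each gram of tumour, we have around 2 μM total drug, against cellular potency of roughly 0.1 to 1 μM. Not all of it will be free, but partial inhibition around the time of priming is plausible, and liposomes reach both tumours.

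We therefore expect the left tumours to grow most slowly with conjugate plus light, separating from the others after roughly a week as T cells expand, and being smallest on day 21. Porphyrin plus light should give little or modest delay because its T cells remain suppressed. NLG919 alone and the unilluminated conjugate should give at most a small delay, and unilluminated porphyrin should track saline. With aggressive 4T1 tumours and only three doses, slowed growth is much likelier than disappearance.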